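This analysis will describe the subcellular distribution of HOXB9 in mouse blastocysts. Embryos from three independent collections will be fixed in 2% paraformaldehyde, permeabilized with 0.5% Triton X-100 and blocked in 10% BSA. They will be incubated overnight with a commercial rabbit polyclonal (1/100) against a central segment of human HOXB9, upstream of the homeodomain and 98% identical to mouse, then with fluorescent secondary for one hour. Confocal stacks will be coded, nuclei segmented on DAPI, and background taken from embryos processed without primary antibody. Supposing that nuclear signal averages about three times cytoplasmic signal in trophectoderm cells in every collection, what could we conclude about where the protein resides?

If this experiment gave a wrong answer despite clean controls, the likeliest cause would be the primary antibody binding something else, since omitting it tests only autofluorescence and secondary binding. The obvious candidates are HOXA9, HOXC9 and HOXD9, which would also appear nuclear. Their strongest similarity to HOXB9, however, lies in the homeodomain, which the immunogen excludes. The central regions are much more divergent, whereas the mouse target is 98% identical. To create the pattern, antibodies against a few shared epitopes would have to supply most of the nuclear excess. That is unlikely, although formal proof of specificity would require loss of staining after HOXB9 depletion.

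The controls would also miss extraction of soluble cytoplasmic protein by Triton. Turning an even distribution into a threefold ratio would require selective loss of about two thirds of the cytoplasmic pool, which is improbable when crosslinking precedes detergent.

The result would therefore support the conclusion that HOXB9, as detected by this antibody, is concentrated in the nuclei of trophectoderm cells, as expected for a transcription factor. The ratio describes relative concentration, so it does not give the fraction of total protein in the nucleus, and it neither establishes nor excludes a real cytoplasmic pool.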